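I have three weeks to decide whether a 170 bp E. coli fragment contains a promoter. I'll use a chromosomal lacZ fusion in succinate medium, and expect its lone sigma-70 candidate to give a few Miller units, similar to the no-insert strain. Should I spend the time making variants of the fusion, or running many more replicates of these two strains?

Your small difference would hang on a single reference being neutral. If the reference generates extra signal, a true effect shrinks or even reverses. One "inactive" control compound inexplicably kills certain leukaemia cells better than the kinase inhibitor it is paired with, so subtracting it would make a lethal drug seem protective.

Your no-insert strain could also overstate background, because inserting DNA can lower basal expression, possibly by interrupting read-through. A real promoter might then tie with it, and extra replicates would only sharpen an inconclusive comparison.

Make a variant, specifically the same fragment with adenine −11 of the −10 element replaced by thymine. Keep both junctions unchanged, assay all three strains together, and use the mutant as your baseline. A repeatable fall on mutation indicates a promoter, wherever the no-insert strain sits.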